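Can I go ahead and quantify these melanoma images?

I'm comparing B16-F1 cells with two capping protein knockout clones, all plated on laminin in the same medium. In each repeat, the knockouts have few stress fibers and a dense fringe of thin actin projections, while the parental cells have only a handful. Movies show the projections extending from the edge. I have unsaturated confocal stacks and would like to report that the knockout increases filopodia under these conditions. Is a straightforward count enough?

**Best answer:** Yes, count the images you have. Using a single coating becomes a problem when strong adhesion hides the phenotype. The typical case is a capping protein knockout fibroblast on fibronectin, packed with stress fibers and oversized focal adhesions but showing no additional filopodia. You would need to try uncoated glass or poly-L-lysine before believing that negative result.

Your knockouts have few stress fibers and are already covered in projections, so laminin is plainly allowing the phenotype to show. Your movies also establish that these structures grow, which distinguishes them from retraction fibers.

Code the filenames, make projections of the stacks, and select isolated cells by a rule fixed in advance. Tally filopodia on each cell and trace their lengths from the edge outward. Get one mean per line per repeat, then show how far each clone lies above its matched parental sample, along with the uncertainty across repeats.

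If the numbers bear out your impression, say that the knockout increases filopodia in B16-F1 cells on laminin. That claim needs no additional substrate.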